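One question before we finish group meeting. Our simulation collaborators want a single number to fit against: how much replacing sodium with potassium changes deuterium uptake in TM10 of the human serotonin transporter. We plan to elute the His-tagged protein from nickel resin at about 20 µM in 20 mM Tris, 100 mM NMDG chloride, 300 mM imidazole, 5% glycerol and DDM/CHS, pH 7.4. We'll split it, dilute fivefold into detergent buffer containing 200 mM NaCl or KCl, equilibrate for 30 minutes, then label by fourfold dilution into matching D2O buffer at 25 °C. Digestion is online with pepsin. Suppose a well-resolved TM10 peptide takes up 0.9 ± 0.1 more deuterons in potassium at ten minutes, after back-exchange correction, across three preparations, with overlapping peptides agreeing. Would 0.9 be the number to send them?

The difference itself looks sound. Three preparations and agreeing overlapping peptides argue against noise or misassignment, and back-exchange is corrected. Ionic strength and chloride match between arms, so intrinsic exchange chemistry is an unlikely explanation. A single time point is not a rate or a free energy, but your collaborators can calculate ten-minute uptake, provided they simulate the conditions the transporter was really in.

So what surrounds it? You dilute the eluate without ever exchanging the buffer. For thirty minutes the protein sits in 160 mM sodium or potassium, with 20 mM NMDG, 1% glycerol and 60 mM imidazole. NMDG is a standard inert substitute, and that little glycerol doesn't worry me. Imidazole is harder to dismiss. Even if your D2O buffer contains none, 15 mM remains during labeling, against about 1 µM transporter. With a typical pKa near 7, roughly a quarter to a third is protonated at pH 7.4. A cavity built to bind an aromatic amine cation is therefore exposed to millimolar amounts of a small aromatic cation, and even weak binding could give appreciable occupancy.

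Would that cancel, since both arms get the same amount? Not necessarily. Sodium favors outward-facing states and potassium more inward-facing ones, so imidazole could bind differently in each, or compete with the ions. TM10 contributes to the central binding site and could report that directly. I don't know that this happens, but every preparation and overlapping peptide would share the bias, so your ±0.1 cannot exclude it. A simulation without imidazole would attribute the whole effect to the ions.

I'm confident in 0.9 for that mixture, but I wouldn't send it yet as the sodium-to-potassium effect. Remove the imidazole by desalting into the same NMDG and DDM/CHS buffer before splitting, repeat the ten-minute comparison, and send that value, which may well still be 0.9.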